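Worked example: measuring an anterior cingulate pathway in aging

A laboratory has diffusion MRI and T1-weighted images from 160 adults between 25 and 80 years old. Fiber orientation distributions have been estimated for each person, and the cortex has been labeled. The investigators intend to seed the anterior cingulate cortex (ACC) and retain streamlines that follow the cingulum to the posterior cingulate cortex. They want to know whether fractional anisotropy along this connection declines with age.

Use standard anatomically constrained tractography on the unmodified orientation distributions. The pathway of interest follows the dominant local fiber direction, which ordinary tracking handles well.

ACC tractography does have a blind spot when the targets are the insula or ventrolateral prefrontal cortex. Fibers heading there must cut laterally across the cingulum, forceps minor and anterior thalamic radiation, and the strong anterior–posterior signal diverts their streamlines. In that setting, dividing each direction's amplitude by its across-participant standard deviation within the crossing region can recover the weaker route. Here, however, the target is the posterior cingulate, and the route is the cingulum itself. Reweighting would have no hidden pathway to recover and could draw streamlines away from the bundle being measured.

The analysis therefore proceeds in the usual way.

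1. Confirm that motion, eddy currents and susceptibility distortion have been corrected, and check the alignment of each T1 image with the diffusion data.
2. Segment the tissues and seed at the gray–white interface of the ACC, treating each hemisphere separately.
3. Run probabilistic tracking with the same seeding, step size, curvature limit and cutoff for everyone.
4. Retain streamlines that pass through a dorsal cingulum waypoint and reach the posterior cingulate. Exclude those that cross the midline.
5. Inspect the bundles. They should arch above the corpus callosum without straying into it.
6. Fit the diffusion tensor, sample fractional anisotropy along the retained streamlines, and calculate a mean or an along-tract profile for each person.
7. Regress these values on age, including sex and head motion as covariates. Correct for multiple comparisons if many positions are tested.

Because atrophy can increase mixing with neighboring tissue and fluid, check that any age effect persists in the core of the bundle. Report it as a change in anisotropy, which can reflect several tissue properties and does not directly count axons.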